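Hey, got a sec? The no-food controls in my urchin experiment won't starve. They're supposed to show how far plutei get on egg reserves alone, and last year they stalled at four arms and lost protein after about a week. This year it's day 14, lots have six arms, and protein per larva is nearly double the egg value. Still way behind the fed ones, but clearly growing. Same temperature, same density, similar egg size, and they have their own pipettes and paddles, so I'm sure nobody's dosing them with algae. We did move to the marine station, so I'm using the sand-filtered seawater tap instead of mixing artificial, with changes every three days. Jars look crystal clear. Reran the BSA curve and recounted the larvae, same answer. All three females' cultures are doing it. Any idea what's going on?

My bet is that the seawater tap is feeding them. Sand filters pass small phytoplankton, bacteria and fine detritus, enough to support slow growth in water that looks perfectly clear, and you restock it every three days. Dissolved organics may contribute, but are less likely to explain doubled protein.

Here's what I'd do:

1. Check guts today, a few hours after a water change. Red chlorophyll fluorescence under blue excitation shows they're eating algae, though its absence doesn't exclude bacteria.
2. Filter through 5 and 1 µm cartridges, then 0.2 µm, shortly before use. Use that for the fed cultures too, and for rinsing sieves.
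3. Move larvae to clean jars at every change, ideally every two days, and keep all cultures in dim light so stray algae can't multiply.
4. Split your next spawn among tap, 0.2 µm filtered and artificial seawater, with replicate jars, and measure protein in eggs and at days 7 and 14. Growth only in tap water means particles. Growth in filtered water too suggests dissolved organics or bacterial regrowth, in which case go back to artificial for everything.

This batch is still usable as an unquantified low-food treatment, but you'll need fresh embryos for the egg-reserves baseline. Run a liter or two of tap water through a GF/F filter now and freeze the filter in foil, so you can estimate their ration from chlorophyll.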